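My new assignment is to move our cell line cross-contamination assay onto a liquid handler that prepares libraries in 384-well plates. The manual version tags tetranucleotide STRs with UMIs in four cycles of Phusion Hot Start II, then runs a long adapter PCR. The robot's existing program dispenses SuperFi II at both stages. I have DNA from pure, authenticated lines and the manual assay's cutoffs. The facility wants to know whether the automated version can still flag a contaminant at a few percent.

The robot looks like the big change, but the barcoding enzyme worries me more. A contaminant allele one repeat below a host allele has to stand out from stutter, and SuperFi II could make that background about twice as high. Matching specifications are no reassurance, because proofreading and a binding domain tell me little about slippage.

Can I dismiss a step of only four cycles? No, its enzyme can shift even raw stutter more than the adapter enzyme does. Nor will collapsing UMIs close the gap, since a slip made at the start can become the family's consensus.

So I need both barcoding enzymes on one plate, with identical pure DNAs and a single adapter enzyme. Locus by locus, I will express n−1 reads, n+1 reads and other errors as separate fractions of assigned reads. Then I will recalculate after consensus, with a three-read minimum per family.

I will plan on reprogramming for Phusion, though the twofold figure is provisional and may not survive our cycling conditions. The cutoffs and detection limit must come from the automated runs, with stutter rechecked for each new lot.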